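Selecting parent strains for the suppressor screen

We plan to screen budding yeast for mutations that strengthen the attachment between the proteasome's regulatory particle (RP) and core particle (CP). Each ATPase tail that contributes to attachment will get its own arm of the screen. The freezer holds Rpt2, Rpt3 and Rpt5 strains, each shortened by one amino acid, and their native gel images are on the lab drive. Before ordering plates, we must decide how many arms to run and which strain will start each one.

1. Build alleles lacking the complete three-residue HbYX motif before ruling out any arm. The freezer strains are not equivalent tests. A single missing residue makes Rpt3 and Rpt5 proteasomes vulnerable to the chaperone Nas6, but Rpt2 becomes detectably vulnerable only with the motif gone. Using the existing set would wrongly eliminate that arm. All three full deletions are viable and provide adequate 26S.

2. Lyse mutants and wild type in buffer with 1 mM ATP and 5 mM magnesium chloride. Swapping in ATPγS would conceal nearly all of the response.

3. Give aliquots 0, 0.1 or 1 µM Nas6, because a weakened complex can look intact until challenged. Expect Rpt2 to be the mildest case. Wild type withstands 10 µM, so raise the dose before dismissing a faint response.

4. Run native gels and immunoblot for RP and CP. Count a strain as sensitive when doubly capped proteasomes decline and free RP increases relative to its zero-dose aliquot. Do not rely on peptidase staining, which also reflects gate opening.

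5. Confirm specificity. An aliquot preincubated with ATPγS should be protected, Rpn14 in place of Nas6 should do nothing, and the stored Rpt5 strain should respond clearly. Hsm3 is unsuitable as a negative control because it dissociates normal proteasomes too.

6. If starting 26S is scarce, consider a NAS6 deletion for the extract work, as this restores 26S in Rpt3 docking mutants.

7. Overexpress Nas6 and score growth at high temperature. This checks the result in cells and shows whether the defect is strong enough for selection. Take particular care with Rpt2, where support comes from qualitative gels and growth, and affinity has not been measured.

8. Assign an arm to each sensitive full deletion with a usable growth defect. Record resistant strains as unresolved, since they may still dock abnormally.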